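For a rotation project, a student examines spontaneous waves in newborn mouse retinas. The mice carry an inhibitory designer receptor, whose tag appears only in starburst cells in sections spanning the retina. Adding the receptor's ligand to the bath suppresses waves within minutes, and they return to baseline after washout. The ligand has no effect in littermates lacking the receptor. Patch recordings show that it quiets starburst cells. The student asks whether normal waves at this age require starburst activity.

**Which step matters most?**

Compare wave frequency before, during and after ligand within each retina. Divide the frequency during exposure by the baseline frequency, average within each mouse, and compare the result with that of receptor-negative littermates. This ties the suppression to the receptor and excludes simple rundown.

**When would other retinal classes need counting first?**

They would need counting if starburst cells had been killed with an immunotoxin. Such a reagent can remove most horizontal cells even when its antibody appears perfectly selective on slides, because binding after fixation does not predict death in living tissue. One would then examine all layers with a marker that includes horizontal cells before interpreting the physiology.

**Does that requirement apply to this student?**

It does not. No killing agent was used, and the waves came back on washout, which dead cells could not explain. The same cells are present in all three recording periods. The student should complete the ordinary paired analysis and conclude that normal waves at this age require starburst activity.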